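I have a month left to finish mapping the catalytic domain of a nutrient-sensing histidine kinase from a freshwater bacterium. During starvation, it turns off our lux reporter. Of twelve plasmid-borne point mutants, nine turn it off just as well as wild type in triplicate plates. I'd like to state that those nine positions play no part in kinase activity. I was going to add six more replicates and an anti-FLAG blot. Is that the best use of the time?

The customary move is to score wild-type light output as evidence that a residue doesn't matter, but lux can stay fully off after the kinase has lost much of its activity. More plates would measure that same floor more precisely, and a blot reports abundance rather than catalysis.

Spend the month on autophosphorylation instead. Begin by purifying the nine variants, wild type, and a negative control carrying alanine in place of the acceptor histidine. If your kinase has its own receiver domain, use an acceptor aspartate-to-alanine background throughout.

Next, establish when wild-type labeling with [γ-32P]ATP is linear, and sample equal amounts of every protein in that window, three times or more. Run SDS-PAGE, subtract background from the autoradiograph, and normalize to Coomassie staining. Express each slope against time as a fraction of wild type's.

Finally, pick a boundary clear of wild-type preparation variability, such as half. Variants convincingly below it identify important residues that lux concealed, while borderline ones remain unresolved. Should one appear completely dead despite working in cells, suspect purification damage or poor assay sensitivity.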